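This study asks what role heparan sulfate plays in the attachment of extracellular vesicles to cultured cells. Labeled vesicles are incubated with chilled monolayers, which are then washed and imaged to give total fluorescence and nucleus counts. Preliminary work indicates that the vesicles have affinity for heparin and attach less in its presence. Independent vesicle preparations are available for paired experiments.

Detector gain will be fixed on a heparinase-digested pilot, keeping 0.1 to 5 times control within the linear range. Settings based on controls could hide an increase: despite heparin inhibition, heparan sulfate can hinder attachment, and clearing it from fibroblasts or their vesicles can multiply binding by about 2 to 2.5.

Each surface will undergo separate, verified digestion. Fluorescence per nucleus will be summarized as exp(mean(ln(treated/mock))), with a two-sided t-test on log ratios. Gains will support a barrier and losses an attachment role. Because laboratories disagree, every pairing will be tested.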